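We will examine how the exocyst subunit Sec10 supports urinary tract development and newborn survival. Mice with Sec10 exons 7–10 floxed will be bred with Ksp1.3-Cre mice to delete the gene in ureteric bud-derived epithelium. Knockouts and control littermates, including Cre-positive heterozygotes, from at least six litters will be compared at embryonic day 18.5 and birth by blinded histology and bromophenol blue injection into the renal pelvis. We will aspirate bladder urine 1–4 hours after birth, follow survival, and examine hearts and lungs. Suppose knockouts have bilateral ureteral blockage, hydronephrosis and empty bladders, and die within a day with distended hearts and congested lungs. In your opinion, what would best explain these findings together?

Consider what the pup experiences. Before birth, the placenta handles its fluid and electrolytes, so it survives while urine backs up behind blocked ureters. After delivery, it cannot excrete water, potassium or acid, and any feeding adds volume. Over hours, this can impair the heart and congest the lungs.

Could Cre instead be deleting Sec10 in those organs? That would require substantial recombination outside the established, largely genitourinary epithelial pattern of Ksp1.3-Cre. It is unlikely, and complete obstruction already supplies a lethal cause. Your Cre-positive heterozygotes also cover toxicity from Cre itself.

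The fetus may also have had too little amniotic fluid, restricting lung growth. If that were the main cause of death, however, you would expect small, poorly inflated lungs and respiratory distress from the first breaths. Pups that turn pink and decline hours later would argue against it, and your histology will help distinguish the two.

The best explanation is that Sec10 is needed in the ureteral epithelium to maintain an open lumen. Its loss causes bilateral obstruction, hydronephrosis and anuria, with death probably following from secondary circulatory failure and electrolyte disturbance. Distended pelves with arrested dye and empty bladders show that urine was made but could not drain.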